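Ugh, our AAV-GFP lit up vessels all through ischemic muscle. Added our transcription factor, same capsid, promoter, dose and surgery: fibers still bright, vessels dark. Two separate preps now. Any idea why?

My best bet is the factor itself, since cargo can change which cells get labeled. It may shut down expression in endothelium, or make those cells die or divide and lose the episomes. Bright fibers and two preps argue against bad virus.

First, though, compare the maps. If the control is self-complementary and the new vector single-stranded, or GFP now follows an IRES, weakly transduced vessels could drop below detection. Anti-GFP staining with CD31 may recover them, and will confirm the original signal was endothelial. Matching backbones or using 2A would address that.

Dark vessels may still express and respond to the factor, so sort CD31-positive cells from ischemic muscle regardless of GFP, and measure transgene RNA and vector genomes.

To find the mechanism, coinject your construct with an mCherry control and look around days 5 and 14, adding EdU and cleaved caspase-3. Vessels losing both colors suggests death, dilution, altered vector handling or silencing of both, while losing only green points to the cassette. If a DNA-binding mutant restores labeling, try inducible expression.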